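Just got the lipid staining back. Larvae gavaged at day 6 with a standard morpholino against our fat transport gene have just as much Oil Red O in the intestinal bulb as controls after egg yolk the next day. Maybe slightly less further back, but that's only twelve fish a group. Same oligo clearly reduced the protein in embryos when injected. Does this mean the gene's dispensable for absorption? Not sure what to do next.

No, you can't call it dispensable yet, because you haven't shown that the protein fell in the bulb. The embryo result validates the oligo, but says nothing about delivery from the gut lumen.

I would consider three explanations, in this order.

- The oligo probably missed the bulb. Standard morpholino in the lumen is taken up by the pinocytic enterocytes of the mid-intestine and can give partial knockdown there, but don't expect it in the bulb. Your slight decrease further back would fit that, though it is only a hint. Score that region separately.
- One day may be too short. Existing protein has to turn over, so gavage at day 5, repeat at day 6, and challenge 48 to 72 hours after the first dose. More simply, try soaking in 20 µM oligo from day 6 for about 48 hours and throughout the meal. This also targets only the mid-intestine, and you will need to check the protein there.
- The stain may hide an effect. Oil Red O saturates easily and, in whole mounts, poorly separates luminal from absorbed fat. If your protein exports lipid from enterocytes, knockdown could even increase staining. Try a one to two hour feed in 5% yolk with BODIPY C12, rinse, and image the epithelium and vessels immediately and a few hours later.

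The quickest way to distinguish these is to immunostain treated and control guts at 24, 48 and 72 hours, if your antibody works in tissue. Otherwise, blot pooled bulb and mid-intestine pieces separately. Loss only further back indicates regional delivery, late loss indicates slow turnover, and clear loss in the bulb points to the assay or redundancy. Co-gavaged fluorescent dextran will let you discard failed doses.

For the repeat, use about 25 to 30 fish per group across three clutches, with control oligo and unfed groups. Score blind, choose the regions beforehand, and check that the fish ate, since intake varies a lot.

If the bulb keeps its protein, as I expect, move to F0 crispants with three guides, or a mutant, because the anterior gut handles most fat absorption. Normal absorption despite confirmed protein loss would support dispensability, and I would then look for a compensating paralogue.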